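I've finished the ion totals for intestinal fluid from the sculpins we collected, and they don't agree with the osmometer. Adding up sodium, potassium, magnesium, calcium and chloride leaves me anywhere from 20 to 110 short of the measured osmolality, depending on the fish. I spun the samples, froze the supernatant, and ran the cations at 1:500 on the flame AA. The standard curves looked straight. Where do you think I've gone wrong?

Probably nowhere: your sum leaves out sulfate and bicarbonate, both major anions in marine fish intestinal fluid. Sulfate from swallowed seawater becomes concentrated as water is absorbed, and the intestine secretes bicarbonate. Each can reach tens of millimolar to over 100, varying among fish, so together they could easily cover your gap.

The quickest check is a charge balance on your existing numbers. In mM, add sodium, potassium, twice magnesium and twice calcium, then subtract chloride. A large positive remainder that grows with the osmotic shortfall points to missing anions. It should roughly equal twice the sulfate plus the alkalinity.

To confirm, measure sulfate in the frozen supernatant by ion chromatography or barium turbidimetry, and bicarbonate plus carbonate by double endpoint titration. Stored samples can lose CO2 and precipitate carbonate, so titrate fresh fluid next time. If you're short of sample, measure sulfate and report alkalinity as an estimate by difference. Expect the completed sum to exceed measured osmolality, because ions don't behave ideally: the osmotic coefficient is about 0.9 for sodium chloride and nearer 0.6 for magnesium sulfate.

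If the charge remainder is small or negative, suspect low cation readings, starting with magnesium. At 1:500, 150 mM becomes about 7 mg/L, well above the usual linear range on the main line, and straight standards only help if they bracket the samples. Rerun a few at 1:10,000, with about 0.1% lanthanum in samples and standards, which also counters suppression of calcium by sulfate. Check the thawed tubes for white sediment too, and acidify a well-mixed aliquot to recover precipitated calcium and magnesium. A spike recovery of 90 to 110% would reassure me about the AA.

Should a gap survive all that, see whether those fish had food in their guts. Digestion adds amino acids and other organic solutes, and holding the next batch unfed for about three days should remove most of them.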